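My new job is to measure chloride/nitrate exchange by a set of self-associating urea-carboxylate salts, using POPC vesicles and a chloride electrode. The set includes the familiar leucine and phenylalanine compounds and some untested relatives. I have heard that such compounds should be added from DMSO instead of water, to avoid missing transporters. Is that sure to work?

For the leucine and phenylalanine salts, yes. They give chloride efflux in this assay from 5 mM DMSO stocks. It is modest, and I should expect to need more than 15 mol% for half release at 270 seconds. From plain water at the same stock concentration, the reported outcome is no significant transport, so a water-only screen could lose them.

For the untested relatives, I have no such assurance. The glycine analogue does nothing at 10 mol% even from DMSO, and some of mine may be like it.

Nor is DMSO always necessary. The phenylalanine compounds are about as potent from 95:5 water/ethanol as from DMSO in a POPC pH-gradient assay. I can't credit the ethanol for that, because the assay changes along with the solvent.

So I'll dissolve everything at 5 mM in DMSO and start at 10 mol%, which is 20 µL per micromole of lipid. For dose-response curves I'll pipette increasing volumes of that stock. More compound then means more DMSO, so each point gets a blank with the same solvent volume.

Since labs have not all reached the same result on stock solvent, I also want a direct check here. I'll choose one salt and a dose with an unmistakable signal from DMSO, then make 5 mM stocks in DMSO, plain water and 95:5 water/ethanol. After inspecting each vial for anything undissolved, I'll run triplicates on one batch of vesicles and subtract each solvent's blank. An aqueous stock that keeps up with DMSO or beats it is acceptable. If both lag, I stay with DMSO.

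Every table entry will carry its stock solvent and concentration, and no aqueous negative will count as inactive without a DMSO rerun. I'll make the DMSO stocks first and use a phenylalanine salt for the comparison.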